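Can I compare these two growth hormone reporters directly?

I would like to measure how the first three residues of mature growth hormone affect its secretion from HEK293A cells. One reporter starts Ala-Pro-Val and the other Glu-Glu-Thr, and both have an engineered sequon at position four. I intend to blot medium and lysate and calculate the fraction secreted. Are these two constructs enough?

Yes. Extra constructs are needed when a motif change also removes a glycan, as happens with Cab45 translated in vitro when three glutamates separate its cleavage site and sequon. Such effects vary between labs, so untested junctions deserve a PNGase F digest.

Your acidic reporter, however, is Glu-Glu-Thr growth hormone, which keeps its position-four glycan in human cells. You therefore have no reason to build a glycan-free pair. Divide the medium signal by medium plus lysate, correcting for the portions loaded, and compare the reporters directly.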